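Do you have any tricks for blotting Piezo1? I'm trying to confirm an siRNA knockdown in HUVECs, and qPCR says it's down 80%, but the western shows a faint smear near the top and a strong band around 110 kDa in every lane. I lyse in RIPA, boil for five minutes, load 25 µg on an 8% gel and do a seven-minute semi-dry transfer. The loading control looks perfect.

My best bet is that you're aggregating Piezo1 by boiling, then leaving most of the remainder in the gel. It runs near 290 kDa or a little higher, so the faint smear may be your protein. The unchanged 110 kDa band is probably nonspecific, and a small loading control says little about transfer at the top.

For the next attempt, I'd change these together:

- Skip the boil. Use sample buffer with 2% SDS and 50 to 100 mM DTT for 20 to 30 minutes at room temperature or 37 °C.
- Transfer wet onto 0.45 µm PVDF, overnight at 30 V and 4 °C. Use 10% methanol and 0.025 to 0.05% SDS to help large proteins leave the gel.
- Run 40 to 50 µg on a 3 to 8% Tris-acetate gel, or a homemade 6%, with a high-range ladder.
- Keep the RIPA, but extract for 30 minutes on ice with fresh protease inhibitors and sonicate briefly before clearing.
- Harvest around 72 hours after transfection, since protein loss lags behind mRNA.

To find the culprit, run boiled and unboiled portions of control and knockdown lysate side by side, then Coomassie stain the gel after transfer. A band that appears only without boiling points to aggregation, while plenty of large protein left in the gel means transfer still needs work. Keep the stacking gel on for this trial to catch anything stuck in the wells. Piezo1 is glycosylated, so a fuzzy band or doublet that fades with siRNA is a good result.

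If you still see nothing, test the antibody on Piezo1-transfected HEK lysate, because many commercial ones perform poorly. If it detects only overexpressed protein, try a crude membrane fraction or a knockout-validated antibody. You can also confirm the knockdown by calcium imaging: a reduced response to 2 to 5 µM Yoda1, with ATP or histamine responses intact, makes a convincing partner to your qPCR.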